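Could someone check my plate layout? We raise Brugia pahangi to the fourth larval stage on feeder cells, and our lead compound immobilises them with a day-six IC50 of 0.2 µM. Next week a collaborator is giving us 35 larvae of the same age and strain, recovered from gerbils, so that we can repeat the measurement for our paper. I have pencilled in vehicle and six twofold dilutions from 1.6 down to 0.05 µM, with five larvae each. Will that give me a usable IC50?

Raise your top dose to 300–1,000 times the cultured IC50, or every larva may still be moving on day six. Culture can keep larvae active while stunting their development. This probably explains why host-reared heartworm larvae can need over a hundred times more moxidectin than cultured ones. The evidence is thin, so measure the shift for Brugia and your compound.

1. Use vehicle plus 0.2, 2, 10, 30, 100 and 200 µM, with five larvae each.
2. Check beforehand that the upper doses dissolve in complete medium, and lower any that precipitate. Match the vehicle to the highest solvent level and report nominal concentrations.
3. Test cultured larvae alongside, adding lower doses for them. Compare length and moulting to see whether they lag behind.
4. Fit day-six percentage immotile as bottom + (top − bottom) × C/(IC50 + C), where C is concentration.

If responses never reach 50%, report the IC50 as above your highest usable dose. Without an upper plateau, call it approximate. A high value would not by itself mean that the compound fails in gerbils.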